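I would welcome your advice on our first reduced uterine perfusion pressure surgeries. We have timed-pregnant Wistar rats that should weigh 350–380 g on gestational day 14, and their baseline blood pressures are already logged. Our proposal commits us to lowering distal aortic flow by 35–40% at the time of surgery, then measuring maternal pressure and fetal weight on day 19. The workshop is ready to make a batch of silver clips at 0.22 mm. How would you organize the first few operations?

Aortic flow at placement falls much further than the 40% people attach to this model. In dams of your size, a 0.23 mm opening leaves only around 15% of baseline flow, so your 0.22 mm clips would be close to occlusive.

Ask the workshop for 0.43 mm (0.017 inch) instead, plus a few at 0.38 and 0.48 mm. Treat these as candidates, because the evidence for that size is old and limited.

Use your first operations to choose among them. Position a transit-time probe on the aorta beyond the clip site, between the renal arteries and the iliac bifurcation. With anesthetic depth unchanged, average ten minutes of flow before the clip goes on and five minutes afterward. Work out 100 × (1 − after / before) for every dam. Values over 40 call for a wider gap, and values under 35 for a narrower one. Move gradually, as a small adjustment can shift flow considerably.

Afterward, follow hindlimb function, fetal survival and blood pressure. Meeting your flow target does not guarantee the hypertension seen with conventional clips.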